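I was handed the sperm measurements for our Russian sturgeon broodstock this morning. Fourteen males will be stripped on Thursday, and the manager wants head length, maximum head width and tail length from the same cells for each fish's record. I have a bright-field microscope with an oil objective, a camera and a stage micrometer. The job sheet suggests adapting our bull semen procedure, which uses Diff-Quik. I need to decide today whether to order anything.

My first thought was to keep the bull procedure and lengthen the dips until tails appear. That would spoil the heads. Diff-Quik makes them swell in this species, fixed or not, and even the ordinary schedule does so without revealing tails. Cutting back to about five seconds protects the head but leaves me almost no tail to follow. The plain eosin on our shelf has much the same weakness.

Could I accept the error if every fish got identical treatment? No, because I would still be filing oversized heads, and there is no established correction factor. I will order Spermac, which shows both structures at sizes close to those from electron microscopy.

On Thursday I will work in this order:

1. I will make smears from every male and put just a few into the kit fixative for 5 minutes.
2. I will air-dry those at 37 °C for 15 minutes.
3. They will get 1 minute in A, 1 in B and 1 in C, with tap water after every bath.
4. After they air-dry, I will photograph them at 1000× and set the scale with the micrometer.
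5. If shape and contrast are both good, I will stain the rest and measure about 30 cells per fish. My head measurement will include the acrosome, and my tail measurement the midpiece.
6. I will log cells with an acrosomal filament separately, since they have reacted.

What counts as good? I expect narrow heads, roughly 8 µm long and 1.3 to 1.5 µm across, with tails in the low to mid fifties. Plump heads would suggest swelling, and much shorter tails would suggest that the tips missed the dye. The recipe has had little independent checking, so I want to see this on my own slides. If retiming merely swaps one defect for the other, I will change stains.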